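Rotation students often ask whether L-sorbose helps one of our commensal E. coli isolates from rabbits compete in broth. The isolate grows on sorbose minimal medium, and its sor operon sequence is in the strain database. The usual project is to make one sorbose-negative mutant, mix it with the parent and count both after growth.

1. Delete the reductase gene sorE in frame. Removing the transporter genes sorAM can leave sorbose growth intact, probably through other phosphotransferase systems.
2. Incubate washed cells on sorbose alone for 72 hours, with parent and no-carbon controls, because this choice is not established for every strain.
3. Compare the mutant's broth growth with and without sorbose, because trapped sugar phosphate may inhibit it.
4. If it suffers, seek a harmless dose that still benefits the parent. Otherwise, report competition losses as nutrition and sensitivity combined, since counts cannot separate them.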